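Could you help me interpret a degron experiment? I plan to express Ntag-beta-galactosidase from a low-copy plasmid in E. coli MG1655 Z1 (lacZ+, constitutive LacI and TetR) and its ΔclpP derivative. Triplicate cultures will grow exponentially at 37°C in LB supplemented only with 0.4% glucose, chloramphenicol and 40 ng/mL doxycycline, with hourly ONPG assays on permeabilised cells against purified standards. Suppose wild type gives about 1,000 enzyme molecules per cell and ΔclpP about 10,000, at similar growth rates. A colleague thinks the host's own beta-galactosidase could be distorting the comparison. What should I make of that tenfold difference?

ONPG cannot distinguish host enzyme from your fusion, so the question is how much the chromosome contributes. Your medium contains no lac inducer, LacI is made constitutively, and glucose further suppresses the promoter. Doxycycline acts on TetR and leaves lac repressed. Under these conditions, host lacZ should give roughly a few enzyme molecules per cell, or about 1% of your lower reading at most.

Both strains also share that background, so it would slightly shrink the ratio. Even subtracting a generous ten molecules from each only moves it from 10 to about 10.1. Similar growth rates mean that dilution cannot explain the gap either.

The tenfold difference is therefore real, and host beta-galactosidase is not distorting it. The natural explanation is ClpP-dependent degradation of the tagged enzyme. Assuming equal synthesis, the wild type removes it at roughly nine times the rate of dilution by growth, lowering its steady-state level by about 90%.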